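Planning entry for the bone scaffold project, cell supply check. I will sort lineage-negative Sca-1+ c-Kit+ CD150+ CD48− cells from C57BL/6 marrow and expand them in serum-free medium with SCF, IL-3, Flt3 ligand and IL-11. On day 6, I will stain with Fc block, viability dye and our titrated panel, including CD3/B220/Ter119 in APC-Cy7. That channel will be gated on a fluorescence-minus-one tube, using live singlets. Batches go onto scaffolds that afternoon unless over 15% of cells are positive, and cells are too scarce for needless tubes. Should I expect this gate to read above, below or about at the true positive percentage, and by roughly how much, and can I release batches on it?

My sorted cells start out lineage-negative, and six days in SCF, IL-3, Flt3 ligand and IL-11 should push them mainly towards myeloid progenitors, with some megakaryocytic cells. T cells need Notch signalling, B cells are poorly supported, and without erythropoietin I expect little Ter119. The true positive fraction should therefore be a few percent at most. Myeloid differentiation goes uncounted in this channel, so a low reading speaks only to these three lineages.

At harvest, the cells will be larger and more autofluorescent than fresh marrow. That doesn't bias my gate, because the fluorescence-minus-one tube contains the same cultured cells and also captures spread from the other dyes. Dead cells and doublets could add false positives, but I exclude both.

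During staining, the tubes do diverge, since only the full stain meets the APC-Cy7 conjugates. Anything that sticks nonspecifically and survives the washes will count as positive. Fc block and titration should remove much of this, although cyanine tandems can still bind monocytes and macrophages. That would matter greatly in a macrophage-rich culture, but mine starts from stem cells, is short, and has no serum, M-CSF or GM-CSF. I expect such cells to be a small minority.

While the tubes wait, tandem breakdown could shift signal towards APC, but same-afternoon acquisition leaves little time for true positives to fade below the gate. The remaining error is therefore mostly upward, making a pass conservative. A false failure would need around ten points of background, which seems too unlikely to justify spending cells on an isotype tube whose stickiness might not match my antibodies anyway.

I expect the gate to read about at the true percentage, probably one to three points high. I am fairly confident of that, though the size is an estimate. I will release batches on the 15% limit as planned, with no extra tubes.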